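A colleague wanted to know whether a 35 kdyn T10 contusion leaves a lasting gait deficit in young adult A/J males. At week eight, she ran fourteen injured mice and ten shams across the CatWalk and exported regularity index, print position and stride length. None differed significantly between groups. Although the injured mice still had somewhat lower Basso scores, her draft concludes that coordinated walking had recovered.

Reopen the recordings and analyze girdle support first, with four-paw support second. The three exported measures are ones on which A/J mice look impaired without any injury. Expect healthy animals to have short strides, abnormal placement and regularity of roughly 50%. Matching those shams is weak evidence of recovery, and the lower Basso scores suggest that a deficit was missed.

For girdle support, add the time spent on the two forepaws alone to that spent on the two hindpaws alone, divide by the time analyzed, and multiply by 100. Calculate the equivalent percentage for all four paws. Both can reflect altered weight distribution despite an already erratic step order.

Take each mouse's mean over three or more unbroken crossings. Test against the concurrent shams without presuming a direction, then adjust for speed, because slowing alone keeps more paws down.

The draft should drop its recovery claim and label this reanalysis as post hoc. These outcome choices have little independent validation, so any difference should be confirmed in the next cohort.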